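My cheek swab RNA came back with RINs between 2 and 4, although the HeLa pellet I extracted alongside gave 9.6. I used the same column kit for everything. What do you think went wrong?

Probably nothing went wrong. RINs of 2 to 4 are normal for cheek swabs, and your HeLa result shows that the kit and your handling are fine. The cells you collect are mostly dead or dying surface cells bathed in salivary RNases, so their RNA is degraded before you swab. Bacterial ribosomal RNA also confuses the score.

For RT-qPCR, go ahead with what you have. Treat with DNase, prime with random hexamers, keep amplicons around 70 to 120 bases and normalise to two or three stable reference genes. Try a few samples first with a no-RT control, since a clean human reference signal tells you more than the RIN.

For sequencing, check DV200, the percentage of RNA longer than 200 bases, on your existing traces. Above 50% is usually workable, 30 to 50% needs more input, and below 30% I'd recollect. Choose a capture-based prep for degraded RNA, which also avoids most bacterial reads, and skip poly(A) selection.

If you collect again, have people avoid food for 30 to 60 minutes and rinse with water, then brush firmly and put the swab straight into lysis buffer or stabiliser. That should improve the usable yield, though the RINs may stay low.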